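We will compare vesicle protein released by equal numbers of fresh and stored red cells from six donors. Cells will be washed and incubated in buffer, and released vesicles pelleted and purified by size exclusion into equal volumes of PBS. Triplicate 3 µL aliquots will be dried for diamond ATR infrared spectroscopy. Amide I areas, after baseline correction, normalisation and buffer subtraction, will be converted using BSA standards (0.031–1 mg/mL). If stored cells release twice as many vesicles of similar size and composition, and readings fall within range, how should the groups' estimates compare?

The stored-cell estimates should be about twice the fresh-cell estimates. Amide I absorbance comes mainly from peptide bonds, so twice as many similar vesicles in the same final volume will put twice as much protein into each dried aliquot.

Drying could distort this relationship because ATR senses only the first micrometre or so above the crystal. Each aliquot will contain roughly 30 µg of PBS salts and at most 3 µg of protein, however, so the bulk of the deposit will be set by salt and will be similar in both groups. BSA standards dried from the same PBS will share that geometry and reveal any curvature in the response, while triplicates will show the variation between spots. Normalisation will use a buffer reference common to samples and standards, preserving the differences in protein signal.

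BSA may respond somewhat differently from vesicle protein, and membrane lipids may contribute slightly to the band. With similar vesicle composition, these effects will scale both groups alike and largely cancel in the ratio, as will proportional losses during purification.

We will calculate a stored-to-fresh ratio for each donor from the averaged triplicates, then report the geometric mean and confidence interval across the six donors. A ratio near two will be read as twice as much vesicle protein released per cell, with concentrations expressed as BSA equivalents.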